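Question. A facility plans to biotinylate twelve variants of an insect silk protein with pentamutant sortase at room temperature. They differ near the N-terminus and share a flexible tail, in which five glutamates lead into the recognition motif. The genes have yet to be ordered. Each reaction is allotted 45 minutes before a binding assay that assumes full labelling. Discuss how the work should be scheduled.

Model answer. The timetable assumes that a reachable site is a fast one. Yet the residues adjoining a site can lower an enzyme's rate, so that a fixed incubation ends too early. Here all twelve motifs follow five glutamates, and partial labelling could be misread as weak binding.

Acidic runs in this position can make heptamutant sortase ligation slow and incomplete despite flexibility. With the pentamutant, this is a suspicion to test before booking assays.

Order the genes with a ten-residue glycine-serine spacer before the motif. With the heptamutant and abundant triglycine, that gives completion within 30 minutes. If native sequence matters more, use one glycine and budget four hours for over 90%. Reserve a pilot day to sample one variant half-hourly for four hours, using the actual enzyme and biotin peptide concentration, and set the slots from its conversion by intact mass.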